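Cells lacking the enzyme EZH2 keep more histone methylation when given empty vector than when given dead enzyme, possibly because a related enzyme fills the vacancy. Taking empty vector as zero therefore subtracts too much, and weak variants look weaker still.

PIR3.5, sold as the inactive partner of the kinase inhibitor IPA-3, kills more cells than the inhibitor in some leukaemia lines. Nobody knows why. Calling that death background exaggerates the inhibitor's off-target toxicity. Both reference conditions contribute something that gets booked under the wrong heading.

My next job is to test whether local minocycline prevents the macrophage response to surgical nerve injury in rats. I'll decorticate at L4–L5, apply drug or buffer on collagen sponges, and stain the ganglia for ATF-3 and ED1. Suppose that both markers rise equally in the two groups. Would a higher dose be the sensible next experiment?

My reference is also an intervention, and anything it adds will pass for the background I meant to measure. The buffer sponge corresponds to the empty vector and to PIR3.5. I would overestimate the injury response, and might escalate the drug against cells that my own implant had summoned. Unlike PIR3.5, though, this control must stay, because it still tells me what the drug adds.

A sponge holding only buffer can bring macrophages into ganglia and nerves it probably doesn't contact. ATF-3 can't clear it of blame, as surgery alone can give equal induction with fewer macrophages.

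I'll keep the dose and add identically operated rats with no sponge. I'll read ATF-3 on day 1 and ED1-positive cells per area of ganglion and nerve on day 7. Buffer sponge minus surgery alone will estimate how much of the response my delivery method creates.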